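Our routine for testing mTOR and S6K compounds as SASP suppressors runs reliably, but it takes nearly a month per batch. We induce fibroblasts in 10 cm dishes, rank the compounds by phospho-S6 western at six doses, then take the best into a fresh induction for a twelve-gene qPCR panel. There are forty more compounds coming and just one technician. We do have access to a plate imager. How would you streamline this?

I'd replace both stages with one 96-well imaging assay that reads phospho-S6 and a SASP protein in the same cells. That removes the westerns and lets you rank on SASP suppression. Use phospho-S6 only to confirm drug activity, since ranking on it can promote weak suppressors. In RAS-induced fibroblasts, LY2584702 blocks it but lowers IL1A and IL1B only slightly. Other S6K inhibitors may differ, which your plates will show.

Induce one large batch and seed about 5,000 to 8,000 cells per well, keeping your usual treatment window. Forty compounds at six doses fit on five plates using the inner 60 wells, with twelve per plate for DMSO, 100 nM Torin 1 and non-senescent controls. Duplicates make ten plates, manageable in about two weeks with a multichannel pipette and premade dilution plates.

Freeze the supernatants, then fix and stain with DAPI and antibodies from different species against phospho-S6 Ser240/244 and IL-1α or IL-8. Rank on SASP signal per cell, flagging doses that reduce nuclear counts by more than about 20%. Take only the best five or so into an independent induction for the full qPCR panel.

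First run one pilot plate of compounds you've already characterized, looking for agreement with your qPCR results and a Z′ near 0.5 or better between Torin 1 and DMSO. If the SASP stain separates poorly, use an IL-6 ELISA on the saved supernatants, normalized to nuclear count. Bank enough cells at one passage for the whole campaign so batches stay comparable.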